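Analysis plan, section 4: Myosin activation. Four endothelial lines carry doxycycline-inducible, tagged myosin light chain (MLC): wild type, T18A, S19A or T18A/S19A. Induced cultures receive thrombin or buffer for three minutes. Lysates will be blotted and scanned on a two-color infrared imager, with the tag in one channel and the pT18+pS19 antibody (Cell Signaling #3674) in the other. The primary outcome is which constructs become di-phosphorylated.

Assign phosphate numbers by Phos-tag mobility before scoring any band as di-phosphorylated. On blots, #3674 also binds S19A phosphorylated at T18 alone, so we expect signal from wild type and S19A, and none from T18A or T18A/S19A. We will rerun the lysates on Phos-tag gels, probe for total MLC and with #3674, and score S19A as mono-phosphorylated if it aligns with tagged wild type's middle band. Its intensity cannot be predicted and may be low. Apparent specificity in native lysates or immunofluorescence will not count as validation for these mutant blots.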